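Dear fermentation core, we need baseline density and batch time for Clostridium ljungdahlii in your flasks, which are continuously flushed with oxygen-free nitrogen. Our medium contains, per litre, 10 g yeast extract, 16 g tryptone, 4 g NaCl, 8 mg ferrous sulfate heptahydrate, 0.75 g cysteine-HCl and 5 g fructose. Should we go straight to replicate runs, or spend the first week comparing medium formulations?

Oxygen is everyone's first concern, but continuous flushing takes care of it.

A baseline in complex broth does raise the question of whether something besides fuel gives out first, making a capable organism look sluggish. Erwinia bacteria in yeast paste fail to repel fly larvae on plain agar, probably for just such want of nourishment. With your species, the familiar case is plain yeast extract, tryptone and fructose medium, where iron runs out and batches take twice as long.

However, your sugar calls for about 25 µM iron in total, and your ferrous sulfate alone provides nearly 29. These are conditions in which the organism grows well until its fructose is spent. Go straight to the replicates with your present recipe, and book about a day per run.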